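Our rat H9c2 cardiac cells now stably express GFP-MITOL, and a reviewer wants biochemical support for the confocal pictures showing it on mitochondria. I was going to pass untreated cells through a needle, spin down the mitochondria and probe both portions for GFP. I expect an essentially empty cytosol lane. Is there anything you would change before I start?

Supplement your ice-cold lysis buffer with 10 µM NMS-873, leaving the living cultures untreated. Much of a tagged MITOL population can enter the cytosolic fraction during handling, four transmembrane segments notwithstanding, so don't count on an empty lane. The compound blocks p97, which may keep extracting MITOL from broken cells' mitochondria. After removing nuclei, pellet at 3,000 × g, then at 100,000 × g, and blot equal cell equivalents of both pellets and the remaining liquid. Include a vehicle preparation, since the compound's own contribution remains uncertain. A soluble band alone would not overturn your images.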